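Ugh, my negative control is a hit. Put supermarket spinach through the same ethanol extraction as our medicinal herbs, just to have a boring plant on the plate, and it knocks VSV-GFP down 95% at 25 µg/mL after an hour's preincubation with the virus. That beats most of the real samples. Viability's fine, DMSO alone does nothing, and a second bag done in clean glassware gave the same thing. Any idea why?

Most likely your spinach is supplying pheophorbide a and related chlorophyll breakdown products. Under ordinary lab light they generate singlet oxygen, which damages the VSV envelope, and an hour's preincubation is plenty. Traces may suffice even with dark incubation, though that varies between labs, so check it in your assay. Free unsaturated fatty acids are the runner-up, followed by saponins, both of which disrupt membranes without light.

I'd sort it out in this order:

- Run threefold dilutions from 25 µg/mL, preincubating one set in room light and one under foil, each with its own DMSO control. Handle the dark set with the hood light off, and delay imaging until the endpoint. A large potency loss in the dark implicates the pigments, but unchanged potency doesn't clear them.
- Include pheophorbide a at about 1 nM to 1 µM, plus your best herbs. Quantify it in each extract by HPLC at 650 nm, and read the predicted inhibition off its curve.
- Add extract only after virus entry. Something that attacks particles should do little in a single-cycle readout at about six hours.
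- If the pigment can't explain the activity, add fatty acid free BSA to the preincubation. Rescue suggests lipids, though albumin binds pigments too, so confirm by C18 fractionation.

Some of your herb hits may share this mechanism, so rerank them in dim light by measured minus predicted inhibition, at doses where the prediction is well below 100%. Follow up strong hits whose excess clearly beats assay noise, especially if they survive pigment removal on graphitised carbon. Keep the spinach as your green leaf background control, and use a plant-free extraction as the negative.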